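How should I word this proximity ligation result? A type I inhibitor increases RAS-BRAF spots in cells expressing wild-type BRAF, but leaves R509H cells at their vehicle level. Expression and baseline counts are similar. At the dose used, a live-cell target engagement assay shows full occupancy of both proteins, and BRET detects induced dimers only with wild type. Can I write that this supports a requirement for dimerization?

Extra spots appear when drug binds BRAF and the bound kinase associates with RAS. An interface mutant can mislead when it weakens drug binding enough to leave the kinase underoccupied. Your engagement assay shows both proteins saturated in cells at the working dose, so that explanation is excluded.

With expression matched and mutant dimers undetectable, the ordinary reading holds. Go ahead and write that the result supports a dimerization requirement for this inhibitor's effect on RAS-BRAF association, and show the occupancy and BRET data beside the spot counts.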